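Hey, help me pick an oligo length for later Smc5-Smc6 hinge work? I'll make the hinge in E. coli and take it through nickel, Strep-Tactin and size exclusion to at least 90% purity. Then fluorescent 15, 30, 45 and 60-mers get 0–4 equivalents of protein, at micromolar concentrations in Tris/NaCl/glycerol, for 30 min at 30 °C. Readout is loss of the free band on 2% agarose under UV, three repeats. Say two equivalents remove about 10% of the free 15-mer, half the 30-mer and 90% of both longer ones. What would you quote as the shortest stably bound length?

Since you're scoring disappearance of free oligo, I'd first ask what else could remove that signal. The fluorophore can stick to protein or be quenched by it, and UV can bleach it. With the same label throughout, though, these should affect the lengths similarly, and the 15-mer's 10% loss leaves little room for a general artefact. Quenching on binding would still report binding.

The purification could carry over a nuclease, traces of nickel or bacterial nucleic acid. To mislead you, degradation would have to remove most of the long oligos while sparing the shortest. That is unlikely after three columns and with no added magnesium, and it would tend to leave fast-running fluorescent fragments. Size exclusion also removes most free nickel, imidazole and Strep-Tactin eluent. Tris, ordinary salt and glycerol levels, and 30 minutes at 30 °C should be benign, while tube adsorption matters little at micromolar concentrations.

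The gel does more than separate, because it changes the buffer and lets weak complexes dissociate. That could understate binding to the 15-mer and 30-mer in solution. However, survival through the gel is a reasonable working definition of stable binding, and it errs on the safe side for choosing a substrate.

I'd quote 45 nucleotides as the shortest tested length that is stably and almost completely bound, at about 90% with two equivalents under these conditions. The 30-mer binds partially, the 15-mer barely binds, and the 60-mer offers no evident gain. Use the 45-mer for later work, noting that near-complete binding sets in somewhere between 30 and 45 nucleotides and that this isn't a measured footprint.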